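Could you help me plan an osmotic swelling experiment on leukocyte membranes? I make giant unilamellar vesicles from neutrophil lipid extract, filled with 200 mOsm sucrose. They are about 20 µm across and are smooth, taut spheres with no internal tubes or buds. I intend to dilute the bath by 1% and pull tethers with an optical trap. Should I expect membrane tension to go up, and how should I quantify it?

Your signal arises as water enters a vesicle and loads its bilayer, making a tether harder to hold. In intact leukocytes, mild swelling can leave that force unchanged, apparently because folds supply spare area, although laboratories report mixed results. Your vesicles are already smooth and taut, so they have no such store. Expect tension to rise, and proceed as planned.

1. Record each vesicle's radius and baseline tether force, keeping the chamber covered against evaporation.

2. Dilute gently and measure the same vesicle again. Run an isotonic exchange to check that flow alone does not shift the force.

3. Calculate T = F²/(8π²κ), using the bending rigidity κ of your lipid mixture. Doubling the force means quadrupling the tension.

4. Keep the steps small. Since area scales as volume to the two-thirds power, a 1% volume gain needs about 0.7% more area, and bilayers rupture at a few percent stretch.

Watch for sudden force drops, which can signal a pore, and use a smaller dilution if the bead escapes the trap.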